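Some signals stay nearly full until most of the underlying activity has gone. Consider a search for drugs that stop bacteria secreting proteins, using a reporter that feedback turns down when secretion is blocked. A compound can cut secretion by a third without dimming it, probably because the feedback responds only to severe blockage. Any readout with such slack understates partial losses.

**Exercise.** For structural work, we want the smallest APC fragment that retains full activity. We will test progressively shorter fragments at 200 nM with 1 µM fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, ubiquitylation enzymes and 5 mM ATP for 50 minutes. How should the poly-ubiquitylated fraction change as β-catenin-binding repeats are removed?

**Solution.** Full activity is being judged under abundant catalysis, where output can remain high as function drains away. Trimming repeats corresponds to partly blocking secretion, and ubiquitylation to the stubbornly bright reporter, although no feedback is involved. Fully active AXIN1-kinase complex simply modifies much of the substrate itself. Expect a shallow trend, from which we could choose a defective fragment.

To separate the fragments, hold GSK3 partly in check. It is a particular property of this reaction that inhibition costs more without APC, stretching wild-type stimulation to around sixfold. Include about 5 µM CHIR-99021 in all tubes, keep ATP at 5 mM, and quench at 30 minutes. Run full-length and no-APC references at that dose, and select the shortest fragment that matches the full-length gain across three independent experiments.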